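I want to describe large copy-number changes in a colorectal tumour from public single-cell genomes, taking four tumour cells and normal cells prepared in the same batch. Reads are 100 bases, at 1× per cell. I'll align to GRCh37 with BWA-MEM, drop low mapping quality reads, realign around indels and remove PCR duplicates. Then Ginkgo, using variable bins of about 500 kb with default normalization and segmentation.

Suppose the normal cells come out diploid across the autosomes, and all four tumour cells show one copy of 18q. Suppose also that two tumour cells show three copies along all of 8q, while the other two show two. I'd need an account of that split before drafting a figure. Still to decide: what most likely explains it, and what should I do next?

I'd first ask whether 1× is enough to separate two copies from three. With 100-base reads, it gives roughly 5,000 reads per 500 kb bin before filtering. Even if half are lost, counting noise is about 2%, against a 50% step. Whole-genome amplification adds more scatter, but 8q spans roughly 200 bins, and random errors would hardly lift them all together.

Next I'd consider what differs between tumour and normal cells besides copy number. Sharing a batch doesn't guarantee that biases cancel, because each cell is amplified separately and tumour cells are more likely to be replicating. However, Ginkgo corrects GC bias per cell, and residual bias or S phase should produce patchy changes across many chromosomes. Neither readily explains a uniform gain confined to the same arm in two cells.

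I'd also wonder about scaling, since Ginkgo infers each cell's ploidy, and diploid normals don't validate that fit for aneuploid cells. But a wrong multiplier rescales the whole genome, and cannot raise 8q relative to its neighbours. The shared single copy of 18q suggests comparable scaling, and also argues against the two cells without the gain being normal contaminants.

I'd therefore read the split as real subclonal variation. Most simply, 18q was lost in a common ancestor and one descendant lineage gained 8q, a frequent event in colorectal cancer. Next I'd plot the normalized bin values for all cells, check that 8q sits near 1.5 times the two-copy baseline in the gained pair, and look for other shared changes supporting that grouping, since a centromeric boundary can arise independently. Then I'd draft the figure showing shared 18q loss and subclonal 8q gain, noting that four cells cannot establish the subclone's frequency in the tumour.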